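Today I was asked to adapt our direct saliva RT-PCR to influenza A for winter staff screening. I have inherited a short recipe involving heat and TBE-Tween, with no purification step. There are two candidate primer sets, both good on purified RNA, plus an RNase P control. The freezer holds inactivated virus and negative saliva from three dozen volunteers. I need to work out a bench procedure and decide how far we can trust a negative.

My instinct is to vortex anything as uneven as saliva right before sampling. Here that could hide infections, probably because resuspended debris inhibits the reaction and no purification removes it. The apparent loss can reach a hundredfold or more, so the transfer deserves most of my attention.

I will heat at 95 °C for 30 minutes, cool the closed tubes, add an equal volume of 2× TBE-Tween, and mix for the last time. The tubes will then stand upright at room temperature for at least five minutes. I will take 5 µL of supernatant into 15 µL of master mix, keeping clear of the sediment. Any tube I disturb must settle again. A quick spin would need its own validation.

The evidence is thin, comes from SARS-CoV-2, and varies between labs, so I must check this for influenza. First I will set a Ct cutoff from our own standard curve and detection limit. Then I will spike each volunteer's saliva before heating, at about a million genome copies per mL. Pooling would conceal the troublesome donors. I will run every sample mixed and settled, in replicate, with both primer sets, since success on purified RNA does not guarantee success in saliva.

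For each treatment I will record the detection rate and the delay, which is observed Ct minus expected Ct. At full efficiency, apparent fold loss is 2 raised to the delay, so five cycles would mean 32-fold.

I should expect some misses even after settling. Neither normal RNase P nor a clean-looking specimen rules them out, so I will probe doubtful negatives with a separately spiked aliquot. Further dilution and extra heating are unreliable rescues. If a spike fails, or someone testing negative still seems infected, I will extract RNA or ask for a swab.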